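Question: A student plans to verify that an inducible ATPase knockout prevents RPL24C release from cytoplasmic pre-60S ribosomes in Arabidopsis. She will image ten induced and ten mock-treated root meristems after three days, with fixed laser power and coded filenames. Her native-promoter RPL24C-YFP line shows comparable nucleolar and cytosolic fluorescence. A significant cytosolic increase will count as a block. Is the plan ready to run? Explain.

Model answer: The criterion uses an aggregate signal to judge one of its components. Wherever components can oppose one another, a large change may leave little trace in the aggregate. For instance, a neuron firing at both the crest and trough of a stimulus can receive a synchrony score near zero, because the two sets of spikes cancel.

Here the microscope adds particle-bound RPL24C to free RPL24C. The bound amount can therefore increase without any brightening, and the student would reject a knockout that works. In these roots the cytosolic signal is known to go down after a block, despite going up in yeast and human cells. Pooling makes that compatible with retention, but why it happens remains unknown.

She should replace the reporter before starting. YFP-NOG1-1 is normally nucleolar, and by inference from yeast cannot leave the particle until RPL24C does. After checking that uninduced cytosol is dim, she can keep her imaging schedule and score increased background-subtracted cytosolic intensity. Since other maturation faults might also displace this reporter, she should analyse cytosolic 60S gradient fractions from day-six callus by mass spectrometry, normalized to total signal, expecting enrichment of RPL24C, NOG1-1 and BUD20.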